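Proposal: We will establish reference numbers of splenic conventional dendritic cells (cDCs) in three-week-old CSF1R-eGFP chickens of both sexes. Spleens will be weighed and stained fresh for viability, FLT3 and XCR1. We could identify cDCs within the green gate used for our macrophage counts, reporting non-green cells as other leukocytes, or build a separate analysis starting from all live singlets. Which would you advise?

Review: The first option gives cells an identity because they lack a label. That works only if labelling is complete. Otherwise every missed cell is subtracted from its own class and credited to another. Neuroanatomists meet this when they trace one class of cortical neuron and assign all untraced cells to a second. Small injections miss the earliest-born neurons, which can reverse the apparent birth order of the classes.

Here eGFP is the tracer, and "other leukocytes" is where missed cDCs would land. Your reference values would be too low, and anyone later counting the full population might see an expansion that isn't there.

At this age, around one splenic cDC in five has little or no eGFP, although its surface CSF1R matches that of green cDCs. Nobody knows why. Please take the second option, and define cDCs as the FLT3-high XCR1-positive cluster among all live singlets. Divide those events by live singlet events, then multiply by the viable cells recovered from that spleen. Report the eGFP-positive share afterwards, bird by bird, as a description of that total.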